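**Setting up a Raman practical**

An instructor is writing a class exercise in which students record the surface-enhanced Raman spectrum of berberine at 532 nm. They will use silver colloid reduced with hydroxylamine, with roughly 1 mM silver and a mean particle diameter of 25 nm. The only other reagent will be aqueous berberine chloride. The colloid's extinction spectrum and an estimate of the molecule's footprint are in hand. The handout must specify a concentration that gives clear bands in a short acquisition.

The usual approach is to calculate a monolayer and add a generous excess, typically 10 µM or more. This can overshoot tenfold and cost severalfold in signal. Without salt, cationic berberine determines which aggregates form, and that outweighs how many molecules are present. The signal peaks sharply near 1 µM, sinks to a weak plateau at 10-100 µM and is undetectable at 0.1 µM. Too little probably leaves the particles unneutralised, while too much may reverse their charge, although this explanation is unconfirmed.

Even the monolayer figure is unhelpful. In c = Nπd²/a, where N is molar particle concentration, d is diameter and a is molecular footprint, uncertainty in N spreads the answer over roughly 0.2-5 µM, covering the entire peak.

Set the concentration as follows.

1. Begin at 1 µM by adding 100 µL of 20 µM berberine to 1.9 mL of colloid. Measure at once.
2. Prepare 0.1, 10 and 100 µM mixtures in the same volume ratio, each from fresh colloid. Read all at the same age.
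3. Compare the areas between 1242 and 1308 cm⁻¹, then add points around the best, such as 0.5, 2 and 5 µM. Allow for 5-10% scatter between repeats.
4. Take an extinction spectrum of each mixture and find the strongest band near 700 nm. Judge its strength, because overdosed samples also aggregate and change colour.
5. Normalise several Raman bands to their own maxima and plot them against concentration. Matching curves argue against molecular reorientation as the cause.
6. If a batch seems weak, try less berberine in a fresh portion before rejecting it. Always compare batches at one concentration.

The curve has the same shape at 532, 785 and 1064 nm, although 785 nm gives the greatest enhancement. Its optimum is known only approximately, for one compound and recipe in water. Salt, other coatings or complex samples may move or abolish it, so run the series on the class batch before printing the handout.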